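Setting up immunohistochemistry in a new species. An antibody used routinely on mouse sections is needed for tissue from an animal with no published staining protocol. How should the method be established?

Start with the working mouse protocol, and run mouse sections beside the new species, using a similarly fixed tissue expected to express the target.

- Align the immunogen with the new species' protein and its paralogs. Identity to the target above about 85% is encouraging, although one substitution can defeat a monoclonal. A western blot band of the expected size adds confidence.
- Check expression of the target and close paralogs in that tissue by blot or RNA data, as it may differ from mouse. Where the target is scarce, even convincing staining in the expected place may come from a paralog.
- Fix in neutral buffered formalin for about 24 hours for paraffin work. Compare citrate pH 6 and Tris-EDTA pH 9 retrieval, for 20 minutes at 95 °C.
- Try the primary at half, the same and twice the mouse concentration, overnight at 4 °C.
- Block with 5% serum from the secondary's host. For DAB, quench with 3% hydrogen peroxide for 10 minutes and use polymer detection to avoid endogenous biotin.
- Include an isotype control, a negative tissue and a no-primary section, since the secondary may bind the new animal's immunoglobulins.

If only the mouse stains, try frozen sections, then an antibody against a better conserved region. If neither stains, troubleshoot the run itself.

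Accept the staining when the cell types and subcellular location make sense and a second antibody, against a region the paralogs don't share, or in situ hybridisation agrees. The latter is also the best fallback if no antibody cross-reacts. Then confirm the final conditions in at least three animals.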